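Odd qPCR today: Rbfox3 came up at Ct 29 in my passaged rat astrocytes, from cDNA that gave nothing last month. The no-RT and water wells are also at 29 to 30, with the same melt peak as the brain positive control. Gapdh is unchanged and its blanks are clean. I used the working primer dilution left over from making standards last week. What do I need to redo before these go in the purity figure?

Redo just the Rbfox3 qPCR. Matching signal in the water wells points to template carryover, most likely from the standards into that primer dilution. Your cDNA is probably fine.

- Discard the dilution and the water used with it, and clean the bench and pipettes with 10% bleach, then water.
- Dilute fresh primers with filter tips, away from standards and PCR products.
- Rerun the same cDNA with Gapdh, no-RT controls and three water wells, loading the brain control last.

If the blanks still amplify, replace the master mix and primer stock. If only the samples do, remake cDNA from stored RNA before believing it. With blanks and astrocytes negative and brain positive, report Rbfox3 as not detected, leaving today's run out of the figure.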